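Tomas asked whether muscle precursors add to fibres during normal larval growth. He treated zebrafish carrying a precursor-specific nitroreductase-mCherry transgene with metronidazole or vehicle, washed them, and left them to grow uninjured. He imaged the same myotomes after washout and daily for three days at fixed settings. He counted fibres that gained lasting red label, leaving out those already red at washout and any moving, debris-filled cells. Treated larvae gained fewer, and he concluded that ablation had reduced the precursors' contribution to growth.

The scoring is sound. Red fibres can mislead when ablation is combined with wounding, because dying cells release mCherry and injured fibres appear to take it up. Such fibres turn red within hours, lie at the wound and then fade. Counting them would exaggerate the contribution of precursors.

Tomas's larvae were never injured, however. Ablation alone does not produce that labelling, and uptake does not readily explain lasting label in intact fibres. He has no reason to add a round of early imaging to look for it or to subtract anything on its account.

He can proceed with the usual comparison. For each larva, he should total the newly and persistently labelled fibres in the same set of myotomes, then compare treated and vehicle groups with the larva as the unit of replication. His washout images already account for earlier labelling, and he has kept phagocytes out of the counts. The lower count supports his conclusion that ablation reduced the contribution of the labelled precursor population to growing muscle.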